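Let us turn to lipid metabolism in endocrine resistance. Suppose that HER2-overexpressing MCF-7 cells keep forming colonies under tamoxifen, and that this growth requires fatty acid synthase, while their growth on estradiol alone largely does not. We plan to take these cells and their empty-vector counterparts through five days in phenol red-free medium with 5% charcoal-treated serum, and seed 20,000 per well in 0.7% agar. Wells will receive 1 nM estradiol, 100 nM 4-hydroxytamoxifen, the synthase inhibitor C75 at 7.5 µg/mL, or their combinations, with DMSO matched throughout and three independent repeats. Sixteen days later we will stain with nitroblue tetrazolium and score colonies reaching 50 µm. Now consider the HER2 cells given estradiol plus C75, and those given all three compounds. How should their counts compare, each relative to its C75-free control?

Let's imagine we get a misleading result with tidy controls, and work backwards. Matched DMSO and empty-vector cells cannot tell us what C75 actually hits. Our dose is roughly 30 µM, and C75 is a reactive compound that also affects carnitine palmitoyltransferase 1, so could side effects produce the pattern?

To erase the contrast, they would have to suppress colonies heavily without tamoxifen too. Some general toxicity is plausible, but estradiol plus C75 measures it in the same cells. A side effect specific to tamoxifen-treated cells would be harder to spot, but we have already supposed that their growth needs the synthase, which this dose should inhibit. That matters for proving the mechanism, where knockdown would help, but hardly changes our prediction.

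Could estradiol simply outcompete the antagonist, making the two conditions equivalent? That is unlikely, because 4-hydroxytamoxifen binds the receptor with comparable affinity and we have a hundredfold excess.

So we expect HER2 cells given estradiol plus C75 to keep most of their colonies relative to estradiol alone, perhaps with a modest dip. With all three compounds, counts should fall sharply relative to estradiol plus 4-hydroxytamoxifen. The proportional loss should be much larger there, because C75 restores tamoxifen sensitivity.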